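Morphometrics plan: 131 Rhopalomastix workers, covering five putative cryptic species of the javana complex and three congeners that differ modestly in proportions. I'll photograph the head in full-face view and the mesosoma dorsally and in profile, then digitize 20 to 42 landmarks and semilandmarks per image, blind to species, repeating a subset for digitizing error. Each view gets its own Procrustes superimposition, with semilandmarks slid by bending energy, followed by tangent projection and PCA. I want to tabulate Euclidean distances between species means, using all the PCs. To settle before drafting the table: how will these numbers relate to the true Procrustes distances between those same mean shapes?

The tabulated distances will be practically identical to the Procrustes distances between the same means, within each view.

PCA with all components retained is just a rotation of the tangent coordinates, so unstandardized scores preserve Euclidean distances exactly. The only approximation is flattening curved shape space onto the tangent plane. That would matter if shapes lay far from the consensus, but congeneric ants with modest proportional differences should lie within roughly 0.1 Procrustes units of it, and the cryptic species closer together still. Relative distortion scales with the square of that distance. For example, orthogonal projection turns a distance of 0.1 from the consensus into sin(0.1), or 0.0998. Errors should therefore be a few tenths of a percent at most, too small to affect any interpretation.

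Draft the table as planned, with a separate matrix for the head, dorsal mesosoma and lateral mesosoma. Label the entries as tangent-space Procrustes distances between species means, calculated after semilandmark sliding.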